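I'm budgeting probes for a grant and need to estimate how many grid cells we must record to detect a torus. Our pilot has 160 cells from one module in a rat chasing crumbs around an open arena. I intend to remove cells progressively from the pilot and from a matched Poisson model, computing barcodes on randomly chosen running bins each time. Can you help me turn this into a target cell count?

Your target will depend on which bins you keep. Random bins severely weaken a recorded torus, so the pilot could suggest that you need too many cells. They strengthen a plain Poisson torus, making that model a poor guide to real recordings. High-activity bins reverse the advantage.

1. Build a second model whose rates all share one multiplier, a rectified sum of cosines normalized to mean one. Use the pilot's spectral peaks, usually around 4 and 8 Hz.

2. At every cell count, extract the 15,000 most active running bins and 15,000 random ones from the pilot and both models.

3. Process them identically, counting a detection only when both H1 and H2 beat your shuffles.

4. Repeat about 20 times with new simulations and draws, and plot all six detection curves.

Budget from the pilot curve for the rule that reveals its torus, most likely high activity. Rely on the oscillating model only if it tracks the pilot under both rules. The gap's size is poorly established, and you have just one module, so leave a margin.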